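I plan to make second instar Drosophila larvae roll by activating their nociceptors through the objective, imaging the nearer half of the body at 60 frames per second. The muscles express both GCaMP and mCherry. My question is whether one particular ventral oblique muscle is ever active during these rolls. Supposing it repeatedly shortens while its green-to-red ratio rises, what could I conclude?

Best answer: People will warn that a fibre can brighten just by bunching up, but that affects both colours, and your ratio corrects for it.

A subtler issue is that you stimulate and watch from the same side, which can favour one portion of a directed movement. Larvae roll toward nociceptive input, so roughly four in five of your movies should show contraction into the bend, probably because the closer nociceptors get more light.

To mislead you, though, that imbalance needs a claim about how often something happens, or about its absence. Yours is that something happens at all. Seeing little of relaxation cannot undo activity that you did see.

Keep your trigger, confirm that brightening and shortening belong to the same tracked fibre, and conclude that the muscle is active during these rolls.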